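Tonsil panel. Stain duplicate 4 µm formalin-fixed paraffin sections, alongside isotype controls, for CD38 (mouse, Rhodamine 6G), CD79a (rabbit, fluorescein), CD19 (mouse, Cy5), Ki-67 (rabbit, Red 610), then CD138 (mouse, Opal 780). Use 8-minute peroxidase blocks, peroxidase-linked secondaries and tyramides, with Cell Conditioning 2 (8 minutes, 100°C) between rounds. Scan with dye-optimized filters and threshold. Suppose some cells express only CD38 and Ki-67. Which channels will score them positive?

I'll picture one of these cells going through the run. It is fixed, so its markers cannot change in response to the waits. In round one, its membrane CD38 binds mouse antibody, and peroxidase deposits Rhodamine 6G tyramide covalently nearby. Heating then removes or denatures the antibodies and inactivates the enzyme, while the dye stays attached. The CD79a and CD19 rounds find no target. In round four, its nucleus acquires Red 610, and the final CD138 round again finds nothing.

My first concern is that leftover mouse anti-CD38 could attract the later anti-mouse secondaries, making the cell falsely positive for CD19 or CD138. Isotype controls would not reveal this. However, the antibody would have to remain bound and recognisable after two treatments at 100°C before CD19 detection, and four before CD138. This is a standard stripping condition, and although occasional antibodies resist it, nothing here suggests enough would survive to cross a sensible threshold. Rabbit anti-Ki-67 meets no later anti-rabbit secondary, and its peroxidase is heated before the last tyramide arrives. I also expect the Ki-67 epitope to last until round four, since it responds well to heat retrieval.

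At the scanner, I wonder whether bright Rhodamine 6G could leak into the fluorescein or Red 610 channels, or Red 610 into Cy5. With dye-optimized filters and reasonably balanced staining, that leakage should be a small fraction of a true signal. It would take a very strong deposit or a threshold barely above background to produce a false call, and the membrane versus nuclear patterns would help expose it.

I expect these cells to score positive in Rhodamine 6G for membrane CD38 and Red 610 for nuclear Ki-67, and negative in fluorescein, Cy5 and Opal 780.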